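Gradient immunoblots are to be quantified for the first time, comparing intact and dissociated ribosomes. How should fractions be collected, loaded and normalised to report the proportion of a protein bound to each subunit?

Load equal volumes of every fraction and express each as a percentage of that protein's total across its gradient. Equalising protein between fractions would erase the distribution.

1. Split one lysate into intact and dissociated samples, load equal A260 units, and keep 5-10% as input. A 10-30% gradient resolves subunits well, while 10-50% retains polysomes.
2. Collect 12-16 equal fractions with a UV trace, including the top, and resuspend any pellet. Use smaller fractions if the subunits overlap. Save part of each for RNA.
3. If concentration is needed, add an equal spike of an unrelated protein to each fraction before TCA precipitation, and correct for its recovery.
4. Run each gradient on one gel with an input dilution series to confirm linearity, preferably using fluorescence.
5. Assign subunit windows from the trace and 18S and 28S rRNA separately for each condition, because EDTA-treated subunits sediment more slowly. Probe for your target, RPS6 and RPL4, checking that the markers follow their rRNA. Avoid RPS10 and RPLP0 as markers after EDTA, which can strip RPS10 and some RPLP0 from human subunits.
6. Subtract background, sum the target signal in each window, and divide by the total, including free protein and pellet. Check that total against input to reveal losses.

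For intact samples, report free, 40S, 60S, 80S and polysomal shares separately, since the last two contain both subunits. Use at least three independent lysates.

Dissociation can itself remove bound proteins, so a shift to the top in EDTA doesn't exclude subunit binding. If your target does this, try puromycin with magnesium retained and the lowest KCl concentration that separates the subunits.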